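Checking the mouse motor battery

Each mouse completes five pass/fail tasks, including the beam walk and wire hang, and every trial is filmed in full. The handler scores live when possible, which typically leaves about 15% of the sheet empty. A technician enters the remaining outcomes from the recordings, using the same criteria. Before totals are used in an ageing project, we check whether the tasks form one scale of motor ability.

Most people would simply fit a Rasch model to the finished sheet, and here that is correct.

1. Use the live and video scores together. Completing a sheet creates false misfit when gaps receive the likeliest outcome for that animal and task, because such entries lack chance variation and refitting cannot compensate. Our late entries record what the mouse really did, unexpected slips included.

2. Code passes as one and failures as zero, then fit by marginal maximum likelihood. All outcomes were observed, so blanking the video scores or replacing them with random draws would only waste information.

3. Run Q1 at the usual 5% level. It compares observed and expected passes on each task within score groups, showing whether the tasks behave as the model requires.

4. Report scalability H and separation reliability, because acceptable fit alone does not show that totals distinguish animals well.

5. If Q1 rejects, examine the tasks with the largest discrepancies. Look for ordinary causes, such as body weight affecting the wire hang, before altering the battery.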